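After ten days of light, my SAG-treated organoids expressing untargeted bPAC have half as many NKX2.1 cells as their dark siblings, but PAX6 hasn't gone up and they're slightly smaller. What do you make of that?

My best guess is that you're partly inhibiting Hedgehog. Days of cAMP from strongly expressed bPAC can suppress ventral fate even without ciliary targeting, and NKX2.1 can fall without PAX6 rising. That's less certain under SAG, and the smaller size could also mean a growth or survival effect. First check whether NKX2.1 has fallen as a fraction of all nuclei, as well as in number.

1. Partial inhibition may be enough to lower NKX2.1 and growth without restoring PAX6. Cells could have an intermediate, LGE-like identity, so stain for GSX2. If so, and you want dorsal tissue, try less SAG or start the light earlier.
2. Blue light may be damaging the cells, through heating or photoproducts in the medium. Illuminate bPAC-negative organoids alongside. If they show the same effect, reduce the duty cycle, check the well temperature and feed with fresh, unexposed medium daily.
3. Sustained cAMP throughout the cell may be driving cell cycle exit. That would affect only illuminated bPAC organoids, with less EdU and more TUJ1. Use less light or lower expression.

The quickest test is GLI1 and PTCH1 qPCR after 24 to 48 hours of light, with and without bPAC. An early, bPAC-dependent drop supports real pathway inhibition, in which case these organoids can't serve as a negative control for ciliary bPAC. Meanwhile, stain your existing sections for cleaved caspase-3, Ki67, SOX2, NKX2.2 and GSX2.

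Include a dark, low-SAG group next time to show what weaker signalling alone looks like. If you can't separate inhibition from poor growth, try cilia-targeted bPAC with less light.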